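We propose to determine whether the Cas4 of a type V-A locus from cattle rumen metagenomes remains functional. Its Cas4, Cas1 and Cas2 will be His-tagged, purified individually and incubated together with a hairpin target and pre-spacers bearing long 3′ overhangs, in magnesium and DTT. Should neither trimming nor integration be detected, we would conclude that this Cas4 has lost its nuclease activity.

Reviewer's comment: The enzyme is to be judged only in the company of its partners. Such a design cannot separate an incapable protein from an inhibited one, and a partner's helpfulness in related systems is no guarantee. Here Cas1 is present whenever Cas4 is assayed, so a working nuclease could be reported as an evolutionary relic.

Cas1 activates Cas4 in some type I systems, but with separately purified Francisella type V-A proteins it abolishes cleavage, possibly by binding Cas4 or occluding the DNA. Simultaneous mixing then gives no detectable integration. The rumen proteins may or may not behave likewise.

Please assay about 5 µM Cas4 with and without 1 µM Cas1, including a catalytic mutant to exclude contaminants. Cleavage only in the absence of Cas1 would indicate inhibition. Then test integration in both orders, keeping your present reaction and adding one in which Cas4 has the pre-spacer to itself for 30 minutes at 18 °C, before Cas1, Cas2 and target join it for 30 minutes at 30 °C. If both fail, try a co-expressed, co-purified complex before calling Cas4 inactive.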